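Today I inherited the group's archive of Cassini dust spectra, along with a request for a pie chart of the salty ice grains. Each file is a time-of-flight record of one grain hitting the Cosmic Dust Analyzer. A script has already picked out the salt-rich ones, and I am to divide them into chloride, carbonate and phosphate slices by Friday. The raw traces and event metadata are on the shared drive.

What did a grain need to get past that script? Sodium is a defining line, yet a trace started by the arrival of Na⁺ doesn't contain it. Chlorides and carbonates have cluster peaks to fall back on. Phosphates lack those clusters and could have been filed elsewhere. A signal-quality cut won't bring them back.

So I need a table of subtype against trigger mode first. If a share f of the salty spectra triggered on impact, and all k phosphate spectra did, the chance probability is f^k. If that is small, I'll draw every slice from the N impact-triggered spectra alone. The phosphate slice becomes k/N, with an exact binomial interval. I expect only about a third of the files to qualify, which means a chart of everything would probably make that slice nearly three times too thin. The unrestricted figure can go in the caption as a low estimate.

Few events support this mechanism, so I'll cut complete traces just after Na⁺ and rerun the script. I must also note that I am overcorrecting if phosphate grains trigger on impact more easily.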